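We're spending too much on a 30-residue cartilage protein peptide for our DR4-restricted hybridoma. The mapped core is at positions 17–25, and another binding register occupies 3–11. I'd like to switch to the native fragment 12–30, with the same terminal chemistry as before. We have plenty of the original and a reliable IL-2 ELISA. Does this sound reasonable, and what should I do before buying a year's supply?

Order a small batch of 12–30 as proposed and titrate it beside the original. The design is reasonable as it stands.

Shortening a class II peptide can cost severalfold in potency when the cut removes native residues three or four positions before the core, as often happens when someone tries to eliminate an overlapping register. Your core starts at 17, so those residues are 14 and 13, and your fragment includes both. The other register ends at 11 and disappears entirely. There is no trade-off to resolve, and you need only the usual check on a replacement reagent.

1. Confirm the new batch's identity and purity. Make stocks using net peptide content and compare molar concentrations, since equal masses of these peptides contain different numbers of molecules.
2. Prepare matching threefold dilution series of the parent and 12–30, spanning baseline to plateau. Use triplicate wells, equal solvent concentrations and controls without peptide.
3. Run both series with the same preparations of hybridoma and presenting cells. Collect supernatants at your usual time and dilute them into the ELISA's working range.
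4. Fit each curve to response = baseline + (maximum − baseline) × dose / (EC50 + dose). Check that the data actually define the plateau.
5. Repeat on three separate days. Calculate the ratios of new to original EC50 and maximum within each day, and judge them against limits set beforehand from your normal assay variation.
6. If both measures are preserved, place the bulk order, aliquot it, and check that lot against your retained reference. If they are not, check concentration and solubility first, then try a longer fragment.

You do not need glycine controls or a series of cuts near the core for this decision. Agreement between the two dose curves is enough to make the switch.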